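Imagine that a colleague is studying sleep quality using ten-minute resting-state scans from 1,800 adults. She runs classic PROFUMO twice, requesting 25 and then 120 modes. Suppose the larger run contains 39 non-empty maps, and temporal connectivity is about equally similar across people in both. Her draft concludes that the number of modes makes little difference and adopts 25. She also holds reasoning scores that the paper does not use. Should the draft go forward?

The draft needs another analysis, because she has effectively compared 25 modes with 39. Classic PROFUMO can eliminate all but about 40, whatever larger number is requested. In cohorts of this size, a stochastic fit that retains 100–150 modes can make connectivity far more similar between people.

She should repeat both fits with stochastic PROFUMO and count the usable modes at group and subject level, leaving out empty and artefactual ones. Changing versions may not suffice. Modest smoothing, even smoothness across cortex and subcortex, more participants and skipping subject-level SVD reduction may also help the extras survive.

If similarity then rises, she should not call that greater accuracy. Separating merged signals might remove false edges, but participants might also be drawn closer to the group prior. Her unused reasoning scores offer a serviceable, if unproven, basis for choosing. She should withdraw the claim that mode count hardly matters and adopt the fit that better predicts those scores under cross-validation, falling back on 25 if the extra modes cannot be preserved.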